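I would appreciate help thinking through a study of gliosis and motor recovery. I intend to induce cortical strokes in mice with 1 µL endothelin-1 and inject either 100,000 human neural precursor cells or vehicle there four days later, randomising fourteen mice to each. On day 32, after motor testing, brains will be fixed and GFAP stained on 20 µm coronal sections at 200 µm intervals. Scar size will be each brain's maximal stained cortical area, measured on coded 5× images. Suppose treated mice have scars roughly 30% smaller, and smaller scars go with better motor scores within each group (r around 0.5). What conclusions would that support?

One concern is that a maximal cross-section could misrepresent a three-dimensional scar. However, a single endothelin-1 injection usually produces a compact lesion roughly a millimetre or more across, so sections 200 µm apart should pass close to its widest point. To hide unchanged volume behind a 30% smaller area, treated scars would have to be systematically about 40% longer. That is unlikely, and ordinary variation in shape would mostly add noise. Summing the existing sections would provide a volume if wanted.

The correlation needs more care. Being within groups, it is not simply a product of treatment separating the animals. Nevertheless, larger infarcts produce both larger scars and worse deficits, and ordinary variation in injury could readily generate an r of 0.5. Randomisation protects the treatment comparison but does not remove this shared cause.

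The results would support concluding that the graft reduces the extent of GFAP-positive scarring at day 32, and that smaller scars are moderately associated with better motor performance, with about a quarter of the variance shared. They would not establish that reducing gliosis causes recovery, or distinguish a direct effect on astrocytes from tissue sparing. A motor benefit of treatment would need to be shown by comparing the groups' scores directly.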